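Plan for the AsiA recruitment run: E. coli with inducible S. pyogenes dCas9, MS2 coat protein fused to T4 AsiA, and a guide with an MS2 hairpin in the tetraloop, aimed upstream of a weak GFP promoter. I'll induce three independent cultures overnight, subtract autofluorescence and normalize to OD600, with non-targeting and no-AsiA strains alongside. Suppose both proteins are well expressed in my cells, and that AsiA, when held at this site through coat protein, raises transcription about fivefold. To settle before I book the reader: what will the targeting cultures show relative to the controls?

With expression and activation at this site given, the remaining link is whether the modified guide brings the components together. An MS2 insertion could misfold the guide or weaken dCas9 binding, but it would have to reduce occupancy substantially to hide a fivefold effect. The tetraloop is an artificial connector between the crRNA and tracrRNA portions, protrudes from the protein, and generally tolerates hairpins. With the repeat duplex preserved, serious disruption is unlikely.

AsiA can also sequester σ70 and slow growth during overnight induction, shifting fluorescence per OD. The non-targeting strain carries the same AsiA burden, however, so this should largely cancel in that comparison. It could make the no-AsiA strain differ somewhat in density and baseline, which the OD readings will help reveal.

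The targeting cultures should therefore show clearly higher corrected GFP per OD600, roughly fivefold above the non-targeting control, with both controls near the weak promoter's basal level. Use the non-targeting strain as the main denominator, and book the reader as planned.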